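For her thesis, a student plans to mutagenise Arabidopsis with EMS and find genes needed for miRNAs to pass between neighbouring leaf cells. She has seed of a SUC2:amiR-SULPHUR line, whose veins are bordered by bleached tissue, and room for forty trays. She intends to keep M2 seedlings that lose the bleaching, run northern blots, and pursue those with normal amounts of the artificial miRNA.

**1. Which mutants could she overlook, and why?**

She could miss those with defective secondary plasmodesmata. RNA made in companion cells enters the phloem mainly through primary plasmodesmata and is delivered to young leaves. Halos can therefore persist despite poor local spread.

**2. How should she redesign the screen?**

She should express the miRNA from the epidermal ATML1 promoter and mutagenise a clearly bleached, fertile, single-locus line. Because epidermal cells are barely green, bleaching shows that RNA crossed secondary plasmodesmata into mesophyll. She should pick partly regreened blades and compare chlorotic area per rosette area with the parent. Full greening is unlikely, since enzymes are redundant and severe channel defects are lethal. The best candidates still silence SULPHUR within the epidermis.

**3. Should a greener plant with about a third less miRNA be thrown out?**

No, because movement mutants can also accumulate less. She should first calculate its mesophyll/epidermis miRNA ratio. A value below the parent's suggests impaired movement, especially if a hemizygous reporter, included as a low-dose control, keeps the parental ratio.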